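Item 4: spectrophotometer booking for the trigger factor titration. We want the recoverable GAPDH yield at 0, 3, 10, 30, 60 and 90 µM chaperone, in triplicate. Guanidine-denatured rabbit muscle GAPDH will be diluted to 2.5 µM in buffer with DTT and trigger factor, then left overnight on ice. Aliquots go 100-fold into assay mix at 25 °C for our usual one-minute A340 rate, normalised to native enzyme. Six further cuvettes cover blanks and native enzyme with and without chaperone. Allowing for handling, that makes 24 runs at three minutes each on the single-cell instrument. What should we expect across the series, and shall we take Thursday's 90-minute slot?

Guanidine carried into the cuvette has been diluted twice, so it is unlikely to inhibit much, and DTT protects the catalytic cysteine. Trigger factor reaches at most 0.9 µM in the assay, where any direct effect on finished enzyme will show in the native controls.

What else does trigger factor do overnight? It prevents aggregation by binding unfolded chains, but bound chains are also kept from assembling. At 90 µM there is a 36-fold excess over GAPDH, so a released chain is likely to be recaptured. The ice, while limiting aggregation, slows folding and tetramer formation too. By morning, much of the protein in the upper concentrations could be recoverable but still inactive.

And what does the transfer into assay mix do? It lowers the chaperone concentration a hundredfold and warms the sample, both of which favour resumed folding. The measurement could therefore start the very recovery it is supposed to report. With only 25 nM GAPDH, assembly may take tens of minutes to hours, and a one-minute trace could look straight while capturing little of it. Native controls cannot expose this, because they have no folding left to do.

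I would expect immediate rates to rise with modest chaperone concentrations and then fall, although the position of the peak is uncertain. That fall could be mistaken for lost yield when eventual recovery actually stays high. The 72 minutes of readings fit the slot, but allow no time to distinguish these outcomes.

Could each trace simply run longer? Substrate depletion and NADH accumulation would distort it, so recovery is better done in tubes, with substrate added only for each reading.

Book a half day instead of Thursday's 90 minutes. Make staggered hundredfold dilutions into assay mix containing DTT but lacking glyceraldehyde-3-phosphate, and hold them at 25 °C, treating the native standards identically. Follow aliquots of the 0, 10 and 90 µM samples until their rates level off, then read the full series at that recovery time. If they are still climbing when the session ends, report those yields as lower bounds.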